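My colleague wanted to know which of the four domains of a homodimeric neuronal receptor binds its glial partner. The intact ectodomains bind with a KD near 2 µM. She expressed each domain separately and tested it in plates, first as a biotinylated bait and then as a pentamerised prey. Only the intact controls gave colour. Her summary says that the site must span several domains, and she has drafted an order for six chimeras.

Run all four domains by surface plasmon resonance (SPR) before ordering anything. A domain cut from a homodimer can fail in both plate orientations yet bind on a chip with roughly intact affinity. Pentamerisation may not restore a lost dimer, whereas dense capture might, and SPR needs no washes. These explanations are unproven, and the evidence comes from one receptor.

She should capture about 150 response units of tag-only reference on a streptavidin chip, with each bait and the intact ectodomain at 150 × construct mass / reference mass. She should then inject freshly gel-filtered monomeric partner from 0.2 to 20 µM at 20 µl/min. Reference-subtracted plateaus are fitted to R = Rmax × C / (KD + C), where C is partner concentration.

Specific, saturable binding with a KD near the intact control's locates the main site, and should be repeated with independent preparations. If all four remain negative, folding and oligomeric state need checking, followed by adjacent pairs and forced dimers. For now, her summary should say only that the plates did not detect binding.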